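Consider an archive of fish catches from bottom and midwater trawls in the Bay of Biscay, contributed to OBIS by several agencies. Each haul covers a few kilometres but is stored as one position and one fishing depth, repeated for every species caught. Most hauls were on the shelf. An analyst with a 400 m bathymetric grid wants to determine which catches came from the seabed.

Let the true bottom depth be B and the net's height above it be h. The archive reports B − h + e₁, while the grid gives B + e₂, including the effect of misplaced coordinates. Subtracting gives d = −h + e₁ − e₂.

For high tows, h dominates and d is negative. For bottom tows, h is zero, so error alone sets the sign for the entire catch. Deleting every positive d therefore rejects valid hauls. Instead, choose t from reported depth accuracy, call |d| ≤ t seabed and d < −t midwater, and retain d > t as flagged and unclassified.

The algebra cannot predict the loss, since errors may be asymmetric and bottom catches may dominate. Allow for about half, mostly on the shelf, with only a few percent of survivors benthic. Evidence is mixed, so test randomly chosen records at several tolerances.

By contrast, a catch reported below 500 m but located inside that contour usually requires a gross error. Exclude these rare cases first, and report the two tests separately.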